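Mock T cell injections are meant to show how tumours fare without an engineered targeting receptor. After near-total surgery in mice, however, unexpanded mock cells can clear the remainder, possibly because so many are delivered locally. The receptor's benefit disappears from late remission counts.

Likewise, malaria parasites kept on a drug that sustains an engineered transport protein are meant to represent normal transport. They can already be deficient, perhaps through incomplete expression, so withdrawing the drug reveals little. Both controls use up the change being sought.

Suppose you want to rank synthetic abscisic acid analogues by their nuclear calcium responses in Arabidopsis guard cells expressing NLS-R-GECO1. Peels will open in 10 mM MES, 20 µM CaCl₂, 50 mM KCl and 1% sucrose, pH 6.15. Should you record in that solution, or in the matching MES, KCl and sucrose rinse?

The recording solution sets your zero, so any activity it causes is deducted from every compound. Opening buffer, like the mock cells and drug-fed parasites, starts partway to the outcome, and weak analogues would look inert. Its 20 µM CaCl₂ suffices to drive nuclear fluctuations even with 50 mM KCl. Here the source is known and removable, so record in the rinse.

1. Open stomata in full buffer for three hours in light.
2. Perfuse without added CaCl₂ for a five-minute baseline.
3. Apply each analogue in that solution for 45 minutes.
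4. Accept the ranking only if vehicle stays flat and 20 µM abscisic acid gives a response.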